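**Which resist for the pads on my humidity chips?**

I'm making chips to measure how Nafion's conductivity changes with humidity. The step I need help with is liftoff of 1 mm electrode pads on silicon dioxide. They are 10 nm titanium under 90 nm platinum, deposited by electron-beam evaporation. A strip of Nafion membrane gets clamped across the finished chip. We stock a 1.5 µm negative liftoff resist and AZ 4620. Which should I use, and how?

**Best answer**

A film's final thickness tells you how tall the resist must be only if the film arrives at about that thickness. Spin-cast Nafion does not. Its wet depth is roughly the dry thickness divided by the solids volume fraction, so 100 nm from a dispersion at 0.3% by volume means about 30 µm of liquid. That can drown a shallow pattern and dry as one sheet, which is why 15–20 µm resist is a sensible start for that job.

Your pads, however, are evaporated metal, and your Nafion goes on after the lithography is over. There is no liquid layer to submerge the walls. Use the 1.5 µm resist, which is fifteen times your stack.

1. Clean the wafer and give it a dehydration bake so that the resist adheres.
2. Spin and soft-bake the resist according to its data sheet.
3. Expose, post-exposure bake and develop. Confirm on a spare piece that the walls are undercut, since the overhang breaks the metal at each edge.
4. Run a brief oxygen plasma to clear residue from the openings.
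5. Evaporate the 10 nm of titanium and 90 nm of platinum without breaking vacuum. Keep the wafer facing the source squarely, and pause if necessary to avoid overheating the resist.
6. Soak in the recommended remover until the unwanted metal floats free. Agitate gently, using brief sonication only if needed.
7. Transfer to fresh remover, rinse with isopropanol and blow dry. Keep the wafer wet between baths so that flakes don't stick.
8. Inspect the edges, measure the step height and confirm that neighbouring pads are electrically isolated.

If you find upright metal fences, look at the undercut and deposition angle first. Switching to very thick AZ 4620 would lengthen the baking, exposure and development without any benefit here.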